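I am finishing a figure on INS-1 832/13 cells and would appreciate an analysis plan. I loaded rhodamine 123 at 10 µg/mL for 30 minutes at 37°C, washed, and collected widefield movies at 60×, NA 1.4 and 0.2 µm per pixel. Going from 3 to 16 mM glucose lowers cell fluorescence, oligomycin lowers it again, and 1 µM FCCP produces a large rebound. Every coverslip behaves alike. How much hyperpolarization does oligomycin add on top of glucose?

Taking the second drop at face value could put a hyperpolarization in your figure that never occurred. Oligomycin can dim the mitochondria themselves, and they are so bright that losing 5% of their light can resemble losing half the cytosolic dye. That could explain your entire step. Matching coverslips and the FCCP rebound offer no protection, and rescaling will not help.

Your loading and optics are suitable, so start with the movies you have.

1. Duplicate each stack and spatially high-pass filter it until mitochondria remain without the surrounding haze.
2. Project the maximum of all filtered time points, and outline a patch in each nucleus that stays clear of mitochondria. Take the most care here, because that patch is your sample of cytosolic dye.
3. Read the patches from the original stack, remove background and normalize to the 3 mM period. Make sure they brighten in FCCP.
4. Display nuclear, filtered mitochondrial and whole-cell traces together. If oligomycin lowers the nuclear trace, you have semiquantitative support for hyperpolarization. If it lowers just the others, you have none.

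Answering "how much" takes a separate experiment. Preincubate for 2–3 hours with nonquenching TMRM at 7.5 nM, a bis-oxonol to follow plasma membrane potential, and tetraphenylborate and zosuquidar at 1 µM apiece. Leave these in while repeating your protocol. Afterward, collect a 20-minute TMRM decay with valinomycin, antimycin and oligomycin, increase potassium in steps to 80 mM, and depolarize completely using paraformaldehyde plus gramicidin in high potassium. Measure mitochondrial volume fraction and dye binding, then convert to millivolts with a kinetic model of dye redistribution.

Expect around 40 mV from glucose and possibly nothing more from oligomycin. Such a plateau would suggest that potential is near its ceiling, and would not mean that the cells make no ATP.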